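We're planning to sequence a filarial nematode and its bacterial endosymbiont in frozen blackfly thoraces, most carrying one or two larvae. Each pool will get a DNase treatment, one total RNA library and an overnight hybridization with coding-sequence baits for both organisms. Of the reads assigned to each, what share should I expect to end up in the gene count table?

You are relying on a single selection to reject the bulk material for two unlike targets. Such a step can be clean for one and leaky for the other, so one estimate won't serve. Here the bulk is rRNA, and applying the bacterial figure to the worm could overstate its counts more than fourfold, leaving rare transcripts undetected.

Expect about 90% coding reads for the bacterium. For the worm, plan on 20-30%, nearer 20% with so few larvae, and possibly over half multimapping to rRNA. Nobody has established why, and other labs report mixed results, but capture may not do the job of poly(A) selection.

I would split the RNA and capture the worm from a poly(A)-selected library, which should give about 50%. Keep total RNA for the bacterium. Check these fractions on your lightest pool, mapping all three genomes together without discarding multimappers.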